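Can an estimate be better than its assumptions? Population expansions are often dated from DNA differences with a model allowing just one event. Given two, it follows the stronger, so sites sharing a history can receive very different dates.

Likewise, dividing a rat's wait after eating by its meal size presumes that nothing remains from earlier meals. The delay due to leftovers gets credited to the latest food. Each method forces what it omits into what it estimates.

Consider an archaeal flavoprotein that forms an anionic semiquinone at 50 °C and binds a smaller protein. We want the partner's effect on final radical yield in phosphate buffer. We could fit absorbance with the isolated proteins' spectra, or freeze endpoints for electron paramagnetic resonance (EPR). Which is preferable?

The first route treats an untested property as known, leaving the estimate to compensate. The isolated spectrum is the counterpart of the single expansion or the empty gut. Should binding weaken it, yield will be understated and stimulation missed.

Choose EPR, because a partner can make a semiquinone both more abundant and less absorbing. For this protein that is only a suspicion, testable by mixing preformed semiquinone with partner and comparing against the dilution-corrected summed spectra. To work an example, with a semiquinone-minus-oxidized coefficient of 6 mM⁻¹ cm⁻¹, losing 0.03 absorbance over 1 cm conceals 5 μM radical. Quantify matched endpoints with and without partner, using nonsaturating EPR and standards spanning the expected yield.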